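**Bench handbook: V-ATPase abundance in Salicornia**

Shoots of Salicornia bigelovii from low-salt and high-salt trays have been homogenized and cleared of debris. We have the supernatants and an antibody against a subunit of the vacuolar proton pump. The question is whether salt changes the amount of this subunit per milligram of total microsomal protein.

1. Pellet all the microsomes at 100,000 × g for one hour at 4°C, and keep the entire pellet, because the question concerns total membranes. This species causes trouble when tonoplast is purified above 22% sucrose: it bands at an estimated 26–31%, so most would sink. That job requires finding the marker peak on a continuous gradient and fitting steps around it. Here no density cut is taken, so ordinary pelleting is sufficient.
2. Resuspend each pellet thoroughly in the same buffer, so that every aliquot represents the whole sample.
3. Measure protein and load equal amounts, placing both treatments on each gel so that transfer differences do not mimic a salt effect.
4. Include a dilution series of pooled sample, because saturated bands hide changes.
5. Probe for the subunit and normalize to a total protein stain to correct uneven loading.
6. Compare independent preparations and report abundance per milligram of microsomal protein, since that is what was sampled.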